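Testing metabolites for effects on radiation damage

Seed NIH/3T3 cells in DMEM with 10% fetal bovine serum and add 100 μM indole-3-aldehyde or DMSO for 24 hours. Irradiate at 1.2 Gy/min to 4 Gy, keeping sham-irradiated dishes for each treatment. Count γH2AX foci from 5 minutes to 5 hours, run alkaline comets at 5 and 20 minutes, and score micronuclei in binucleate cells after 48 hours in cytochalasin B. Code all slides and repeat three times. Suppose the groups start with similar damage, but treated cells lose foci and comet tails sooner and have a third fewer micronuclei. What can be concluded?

Let's go through what touches these cells. DMSO scavenges radicals, and the indole might too, so either could reduce the initial damage. But with matched solvent, DMSO affects both arms, and the similar starting damage argues against scavenging as the main explanation. Irradiation takes a little over three minutes, allowing some repair before sampling, but equally long in both groups.

Could the indole or cytochalasin B distort the scoring? A day with the metabolite might change cycling, while cytochalasin blocks cytokinesis and, over 48 hours, lets some cells become multinucleate. Scoring only binucleates excludes cells that never divided, and the shams reveal damage from the reagents themselves. We should record the proliferation index, but selective scoring would not explain comet tails shrinking sooner within 20 minutes. Alkaline comets mainly report single-strand breaks and alkali-labile sites, while foci track double-strand break signalling, so one artefact is unlikely to improve all three readouts.

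Then we have the cells themselves. NIH/3T3 cells are immortalized and may have altered checkpoints, but they retain the main break repair pathways, and both arms share that background. To manufacture the result, a peculiarity of the line would have to interact specifically with the metabolite, and nothing here suggests that. It simply limits how far we generalise.

We can conclude that indole-3-aldehyde pretreatment speeds the resolution of radiation-induced DNA damage and reduces micronucleus formation by about a third in these cells, most plausibly through more effective repair. The pathway involved, any survival benefit and protection of primary cells remain separate questions.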